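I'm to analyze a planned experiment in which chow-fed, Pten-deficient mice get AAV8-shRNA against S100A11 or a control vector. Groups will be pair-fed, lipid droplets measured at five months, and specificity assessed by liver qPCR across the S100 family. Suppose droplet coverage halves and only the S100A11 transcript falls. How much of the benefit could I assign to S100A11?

Reduced appetite is the obvious alternative, but pair-feeding takes care of it. I'm less comfortable using transcripts to vouch for proteins. Cells can translate less of a protein or destroy it faster without touching its message, so an apparently single knockdown can really be a double one.

My hidden second loss would be S100A10. If losing it reduces fat, I'd be giving S100A11 too much credit, and if it increases fat, too little. Labs report both directions, for reasons nobody has established, so I can't borrow a correction.

Long-term S100A11 knockdown can partly remove S100A10 protein from these livers while qPCR looks clean. That may not hold everywhere, so I'll request paralog-specific blots of both proteins alongside RT-qPCR, at one month and five, with seven or eight mice per group. If S100A10 falls, we need an S100A10-only group with matched depletion to find the direction in our mice. I won't subtract its effect, because the contributions needn't be additive. Assigning the benefit would take S100A10 restoration and a second hairpin. Until then, I could write only that the treatment halved droplet coverage.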